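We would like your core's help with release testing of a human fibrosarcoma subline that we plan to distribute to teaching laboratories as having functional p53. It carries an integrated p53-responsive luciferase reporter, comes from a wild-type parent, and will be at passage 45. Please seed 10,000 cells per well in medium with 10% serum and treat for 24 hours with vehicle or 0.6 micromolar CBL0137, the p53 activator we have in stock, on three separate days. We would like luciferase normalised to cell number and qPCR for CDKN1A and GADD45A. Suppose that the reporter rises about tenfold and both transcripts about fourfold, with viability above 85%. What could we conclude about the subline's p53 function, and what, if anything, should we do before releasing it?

A tenfold reporter response with two endogenous targets induced looks like functional p53. The question is whether CBL0137 could produce the same pattern in cells that have lost it.

Toxicity and unequal cell numbers are poor explanations, given the viability and normalisation, and three separate days address chance. Wild-type parentage is less decisive, because 45 passages allow selection for cells with weakened p53.

The drug's action matters more. CBL0137 intercalates into DNA, destabilises nucleosomes and traps the histone chaperone FACT. This activates p53, but also opens chromatin independently of it. An integrated reporter that has become partly silenced during culture could therefore brighten through derepression, and stronger silencing could even give a larger fold change.

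The endogenous transcripts would ordinarily answer that objection, since they do not share the reporter's integration site. However, CDKN1A and GADD45A are both general stress genes that can be induced without p53, including by agents that disturb chromatin. All three readouts could thus agree through one shared drug effect, although results on such p53-independent induction differ between laboratories. Neither the modest dose nor good viability excludes this, and further repeats would not help. Sequencing TP53 would detect mutations, but would not establish that the protein works.

A stimulus with a different mechanism would separate the explanations. Nutlin-3a releases p53 from MDM2-mediated degradation without directly disrupting nucleosomes, so induction of these targets depends strongly on transcriptionally competent p53.

The proposed results would show that the subline responds to CBL0137, which is consistent with functional p53 but insufficient for that label. Before release, the same readouts should be run on the passage 45 stock with about 10 micromolar nutlin-3a, comparing TP53 knockdown with a non-targeting control. Clear induction that largely disappears on knockdown would justify release as having functional p53 transactivation. The subline is more likely than not to pass, given its parentage, but a p53-independent response remains a credible risk until then.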